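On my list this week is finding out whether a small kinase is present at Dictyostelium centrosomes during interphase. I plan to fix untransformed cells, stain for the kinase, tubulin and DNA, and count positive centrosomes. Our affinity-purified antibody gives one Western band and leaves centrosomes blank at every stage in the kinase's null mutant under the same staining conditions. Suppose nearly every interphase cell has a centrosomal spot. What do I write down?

Permanent residence is doubtful when it rests only on overexpression and a single-band antibody. In Dictyostelium, both can put Nek2 at interphase centrosomes where a knock-in is undetectable, and one band cannot exclude cross-reaction. But this antibody leaves the null mutant's centrosomes blank, so its spot depends on my kinase. My cells also carry no extra copies and no tag, so I am looking at native protein at its native level. I'll stain and count as planned, and report those spots as the kinase being present at interphase centrosomes.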